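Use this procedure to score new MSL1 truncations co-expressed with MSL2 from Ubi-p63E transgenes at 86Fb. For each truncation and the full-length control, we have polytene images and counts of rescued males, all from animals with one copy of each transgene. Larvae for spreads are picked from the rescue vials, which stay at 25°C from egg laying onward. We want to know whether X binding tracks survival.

1. Read the rearing record. Ubi-driven MSL1 and MSL2 can be more abundant at 18°C than at 25°C, unlike typical GAL4/UAS products, so cool-grown larvae may carry an extra dose. Here both assays draw on the same 25°C vials, and no temperature comparison is needed.
2. Score X staining blind against the full-length control, to limit observer bias.
3. Divide rescued males by sisters of the corresponding genotype, to allow for brood size, and normalize to the control.
4. Compare staining directly with survival, because both describe animals raised together.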